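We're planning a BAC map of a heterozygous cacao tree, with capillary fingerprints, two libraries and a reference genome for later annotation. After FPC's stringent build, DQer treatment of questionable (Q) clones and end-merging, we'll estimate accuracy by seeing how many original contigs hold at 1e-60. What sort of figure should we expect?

Your audit and your assembly draw on the same source, and errors invisible to that source go uncounted twice. Mill invoices and farmer interviews can give identical undercounts of herds on medicated feed, because both miss direct veterinary sales. Your two counts would both overlook false overlaps with strong band sharing, so I suspect a flattering figure.

In grapevine, chimeras can predate end-merging, and most can persist at 1e-60. That isn't every lab's experience, so check it in cacao.

The DQer doesn't eliminate Q-rich contigs, and those deserve attention first. Rank by Q fraction, take contigs above about 20% plus a random low-Q sample, and align their repeat-masked BAC ends to the reference. Count and split a chimera when two chromosomes each anchor at least two clones, and report the two samples' rates separately.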